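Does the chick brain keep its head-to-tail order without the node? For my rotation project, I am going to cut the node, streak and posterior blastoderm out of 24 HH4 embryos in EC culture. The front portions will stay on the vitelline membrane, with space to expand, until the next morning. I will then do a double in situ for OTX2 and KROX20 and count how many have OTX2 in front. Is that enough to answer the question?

Best answer: Not with the midline left open. The split neural plate halves collide and fold back into the slot, often placing OTX2 behind KROX20, so you would mistake a mechanical reversal for lost polarity. The spare room may contribute.

Push the cut edges together with an eyelash knife. Using a soldering iron at 250°C, burn small spots in the membrane closely around the whole explant. Check that the edges still touch, record the original axis and incubate for 24 hours. This heals the midline and preserves order at HH4, so do your count on explants prepared that way.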